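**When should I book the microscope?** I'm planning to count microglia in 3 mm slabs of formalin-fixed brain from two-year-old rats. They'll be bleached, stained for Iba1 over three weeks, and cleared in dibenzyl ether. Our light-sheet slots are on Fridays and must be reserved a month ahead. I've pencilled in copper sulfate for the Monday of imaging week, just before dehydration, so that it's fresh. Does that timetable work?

**Best answer:** Keeping a background treatment fresh has put it downstream of your label. Once both sources of fluorescence are in the tissue, a step intended for one may suppress the other as well, so the late slot can carry a cost.

Your Monday bath would expose three weeks' worth of staining to copper. In thick human paraffin blocks, that can weaken specific signal, probably through action on the bound dye. For rat slabs this is only a suspicion, but it would mean undercounted microglia, with no assurance that washing would help. Freshness also buys little in human tissue, where autofluorescence remains suppressed for weeks.

Put copper at the start of the calendar, after bleaching and before any antibody. Allow one extra day there: three hours in darkness in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5, two hour-long PBS washes, and an overnight wash.

Results from different labs conflict, so use your first booking for a pilot. Take matched pieces with early, late or no copper, plus no-primary controls, through the full three weeks. Compare background and background-subtracted signal at surface and centre using identical settings. Book the main run once early treatment shows dim pigment with intact labeling.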